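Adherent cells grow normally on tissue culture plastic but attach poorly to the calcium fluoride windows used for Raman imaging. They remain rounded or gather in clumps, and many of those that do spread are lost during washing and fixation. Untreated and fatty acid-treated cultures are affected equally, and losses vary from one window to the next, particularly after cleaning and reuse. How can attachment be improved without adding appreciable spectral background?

Coat the windows with a thin layer of fibronectin, since bare calcium fluoride gives cells little to grip. Use about 10 µg/mL in PBS for an hour at 37 °C, then rinse. Collagen I at 50 µg/mL suits hepatocytes and many epithelial lines, while 0.01% poly-L-lysine helps retention more than spreading. These adsorbed films add negligible background, unlike gels or Matrigel, but record a coated blank to confirm.

The variation between windows suggests residue or surface damage. Remove old cells with an enzymatic detergent, rinse thoroughly in ultrapure water, sterilize in 70% ethanol and recoat each time. Avoid strong acids and sudden temperature changes. Comparing new and reused windows, coated and uncoated, will separate the causes in one experiment. Retire any that are hazy or scratched.

Seed a well-dispersed suspension as a drop on the window, let it attach for one to two hours in the incubator before topping up, and allow 24 to 48 hours before treatment. Wash gently with warm PBS containing calcium and magnesium, and fix by adding an equal volume of warm 8% PFA, so the cells are never uncovered.

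If losses continue, switch to coated quartz. Its background is higher below about 1100 cm⁻¹, but low in the C–D and C–H stretching regions.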